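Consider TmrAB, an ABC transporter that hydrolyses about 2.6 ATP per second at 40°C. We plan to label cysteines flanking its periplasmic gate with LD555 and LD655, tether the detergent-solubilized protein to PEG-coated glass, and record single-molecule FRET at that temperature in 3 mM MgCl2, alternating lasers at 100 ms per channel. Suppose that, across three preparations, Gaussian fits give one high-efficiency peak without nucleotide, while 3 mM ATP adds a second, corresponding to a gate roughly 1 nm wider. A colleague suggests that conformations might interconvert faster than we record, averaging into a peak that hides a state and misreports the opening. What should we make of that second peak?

At 2.6 ATP per second, a turnover takes roughly 400 ms, while alternating lasers give us one FRET measurement every 200 ms. With only about two points per cycle, our colleague's concern is well founded. Outward-open and occluded conformations could easily exchange within one exposure, producing a tidy, reproducible Gaussian at an intermediate efficiency. We can conclude that ATP promotes gate opening, but the second peak may be a mixture, with 1 nm underestimating the full movement. Before assigning it a structure, we should slow the cycle with a hydrolysis-impaired mutant or magnesium-free ATP, and record faster. A shift or split toward lower efficiency would point to a hidden, wider state.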